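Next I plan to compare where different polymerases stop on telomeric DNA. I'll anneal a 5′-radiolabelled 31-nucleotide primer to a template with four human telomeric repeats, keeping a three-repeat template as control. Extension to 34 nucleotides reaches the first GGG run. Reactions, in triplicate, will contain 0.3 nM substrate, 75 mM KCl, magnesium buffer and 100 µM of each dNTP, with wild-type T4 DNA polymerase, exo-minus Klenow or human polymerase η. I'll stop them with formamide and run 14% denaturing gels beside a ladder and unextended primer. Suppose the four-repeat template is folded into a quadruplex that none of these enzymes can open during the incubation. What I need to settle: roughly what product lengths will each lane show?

All three four-repeat lanes should show products of about 33–34 nucleotides, with essentially no full-length DNA. Three-repeat lanes should show extension to the template's end, possibly with shorter intermediates for the less processive polymerase η. Any unused primer will run at 31.

Four GGG runs form the intramolecular quadruplex, so each enzyme adds only two or three nucleotides before meeting it. Three runs cannot form that structure, and association between strands is negligible at 0.3 nM.

T4's proofreading exonuclease could trim the stalled primer, but 100 µM dNTPs support rapid replacement. It should therefore idle at the block, perhaps giving bands a nucleotide or two shorter, without extensive degradation.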